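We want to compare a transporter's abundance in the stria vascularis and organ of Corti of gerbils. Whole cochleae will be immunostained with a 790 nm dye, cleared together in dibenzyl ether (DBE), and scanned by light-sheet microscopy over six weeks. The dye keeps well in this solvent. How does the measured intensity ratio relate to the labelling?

Write the ratio as R = (S + B)/C, where S is specific strial signal, B is strial background, and C is organ of Corti signal. Stable dye preserves S but says nothing about B. After one to two weeks in DBE, B rises at 647 and especially 790 nm and can exceed S. Neighbouring tissue lacks this background, so subtracting its intensity fails.

Recovering S/C therefore requires keeping B small. Clear in batches and scan within a week, or clear in ethyl cinnamate. Never rock these fragile specimens. The timing comes from limited mouse observations, so track B in gerbil controls lacking primary antibody.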